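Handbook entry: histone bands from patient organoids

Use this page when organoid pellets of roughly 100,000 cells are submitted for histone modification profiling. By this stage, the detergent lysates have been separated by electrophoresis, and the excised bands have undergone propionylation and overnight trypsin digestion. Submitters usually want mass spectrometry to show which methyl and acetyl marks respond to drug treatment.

1. Recover peptides with 50% acetonitrile followed by 100%. Skip formic acid, which hinders the labeling reaction.
2. Evaporate to under 3 µl, make up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate, because labeling needs pH 8.5.
3. Freshly dilute 5 µl of phenyl isocyanate (PIC) with 95 µl of acetonitrile. Its vapor is toxic, so use the hood.
4. **Add 3 µl of this 5% solution and allow 90 minutes at 37 °C.** This step matters most. The 1%, 60-minute treatment for solution digests labels gel-derived peptides incompletely, splitting their signal and obscuring rare marks. Do not rely on extending the incubation alone.
5. Acidify with 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile so that peptides bind, and desalt.
6. Begin with 10–45% B (80% acetonitrile, 0.1% formic acid) over 50 minutes, because PIC increases hydrophobicity.
7. Verify the procedure on an expendable band before committing organoid samples, as the supporting evidence is limited. Set N-terminal PIC (+119.0371 Da) as variable, and use labeled area over combined labeled and unlabeled area as a comparative index.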